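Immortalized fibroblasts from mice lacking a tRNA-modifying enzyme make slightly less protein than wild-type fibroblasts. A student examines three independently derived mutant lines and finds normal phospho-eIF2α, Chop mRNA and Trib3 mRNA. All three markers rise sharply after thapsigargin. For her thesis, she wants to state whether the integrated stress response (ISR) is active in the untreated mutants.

**1. What can she conclude so far?**

She can say only that the markers were unchanged. During prolonged, mild stress, feedback may damp phosphorylation and transcription together while ATF4 translation stays elevated. Thapsigargin shows that her assays detect a large response, leaving their sensitivity to a small one untested.

**2. What should she measure next?**

She should measure ATF4 translation, using a red fluorescent protein placed behind ATF4's two upstream open reading frames. GFP from a separate copy of the same promoter provides the internal reference. On four days, she runs at least 5,000 single cells per sample through a flow cytometer and calculates red/GFP per cell. R is each sample's median divided by that day's vehicle-treated wild-type median.

**3. Which outcome would establish activation?**

R must reproducibly exceed 1 across the mutant lines and move back toward wild type both with the ISR inhibitor ISRIB and with re-expressed enzyme. She should also inspect the colors separately, because dimmer GFP alone inflates R. Evidence for this approach is limited, so she must judge effects against her own daily variation.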